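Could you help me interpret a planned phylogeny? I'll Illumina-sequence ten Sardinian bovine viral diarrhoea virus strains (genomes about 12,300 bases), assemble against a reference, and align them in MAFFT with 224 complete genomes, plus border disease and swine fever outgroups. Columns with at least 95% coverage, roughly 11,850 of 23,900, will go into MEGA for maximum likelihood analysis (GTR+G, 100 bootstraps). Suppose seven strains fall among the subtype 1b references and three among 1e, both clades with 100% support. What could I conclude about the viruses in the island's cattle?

Let's start with the trimming, because keeping 11,850 of 23,900 columns looks like discarding half the evidence. Our genomes are only about 12,300 bases long, though, so we retain the equivalent of roughly 96% of one. The discarded columns must be mostly gaps, created by occasional insertions, ragged ends and divergent outgroups. To change the assignments, they would have to outweigh thousands of variable sites in the retained sequence, which is very unlikely.

Next we can ask whether assembling against a reference pulls our strains towards it. Divergent regions can map poorly, and we should leave uncovered positions as unknown bases. But switching a subtype would take extensive replacement with reference sequence, and recovering two distinct, fully supported subtypes argues against that.

So we can conclude that seven strains are BVDV-1b and three are BVDV-1e, and that at least these two subtypes were present in Sardinian cattle when sampled. That fits at least two introductions, although subtype placement alone doesn't give their dates or sources. Subtype 1b is the commoner one in our sample, but ten strains cannot establish island-wide proportions or exclude other subtypes.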